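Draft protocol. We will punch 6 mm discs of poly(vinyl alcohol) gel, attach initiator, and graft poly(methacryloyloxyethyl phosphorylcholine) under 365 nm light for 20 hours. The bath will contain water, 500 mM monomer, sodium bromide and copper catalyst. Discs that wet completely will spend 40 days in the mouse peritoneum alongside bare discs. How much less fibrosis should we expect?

Comments. This plan lets a building step run unchecked and rewards its most extreme outcome. Processes driven that far often pass their best point, because the same drive creates disorder or spoils a later stage. In subtractive hybridization, which enriches sequences that distinguish two DNA samples, prolonging the first annealing improves enrichment but can leave too few single strands to make a library.

Here the drive is chain growth, and the later stage is the tissue's response. With initiator only on the gel, the brush can reach micrometres. Expect perfect wetting but capsules several times thicker than on bare discs, probably because the surface roughens. A brush of about ten repeat units stays smooth and can prevent encapsulation. Please revise as follows.

1. Add 50 mM 2-hydroxyethyl 2-bromoisobutyrate as sacrificial initiator.
2. Confirm grafting by surface phosphorus, expecting little change in contact angle.
3. Check by optical profilometry that coated discs are no rougher than bare ones before implanting.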